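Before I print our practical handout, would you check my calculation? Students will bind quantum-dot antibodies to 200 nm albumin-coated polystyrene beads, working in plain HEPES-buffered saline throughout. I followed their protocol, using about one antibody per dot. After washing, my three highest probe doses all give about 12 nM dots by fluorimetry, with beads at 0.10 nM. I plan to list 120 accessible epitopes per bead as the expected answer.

Your calculation is appropriate. Buffer counts overstate access when the particles are destined for concentrated serum or plasma, where loosely associated proteins are thought to obstruct antibodies and can remove most of the signal. Your students work in plain buffered saline throughout, exactly as you did, so your measurement already represents their conditions.

Finish with the usual checks.

1. Confirm that the fluorescence standards use the same batch of dots and cover your readings.
2. Subtract nonspecific binding, measured with an irrelevant antibody conjugate taken through the same washes, if you have not already done so.
3. Make sure that 0.10 nM is the bead concentration after washing, since lost beads would otherwise lower the apparent count.
4. Divide bound dots by beads: 12/0.10 = 120.

Agreement among the three highest doses supports saturation, and one antibody per dot lets each dot stand for roughly one epitope. If those checks hold, print “approximately 120 accessible epitopes per bead, on average”, and repeat the preparation to set a reasonable marking range.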